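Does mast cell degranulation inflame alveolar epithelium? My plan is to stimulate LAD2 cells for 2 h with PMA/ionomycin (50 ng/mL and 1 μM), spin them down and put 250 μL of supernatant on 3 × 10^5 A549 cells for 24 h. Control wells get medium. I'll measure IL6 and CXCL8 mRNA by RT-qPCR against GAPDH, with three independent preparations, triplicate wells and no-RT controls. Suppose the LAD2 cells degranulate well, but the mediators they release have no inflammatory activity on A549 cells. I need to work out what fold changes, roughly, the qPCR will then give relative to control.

Spinning removes the LAD2 cells but leaves dissolved PMA and ionomycin in the supernatant, and the medium control contains neither. The result therefore depends on how much stimulant reaches the A549 cells.

PMA at 50 ng/mL is about 80 nM. Diluting 250 μL into a final 0.5–2 mL gives roughly 10–40 nM PMA and 0.125–0.5 μM ionomycin. PMA activates protein kinase C at low nanomolar concentrations, and in A549 cells this drives NF-κB and AP-1, inducing CXCL8 strongly and IL6 as well.

Uptake by LAD2 cells and plastic could lower the dose, but it would have to remove around 95–99% to approach inactivity. That is unlikely in 2 h, and even an 80% loss leaves 2–8 nM. The response could also fade by 24 h as protein kinase C is downregulated, but PMA persists in the well, so transcripts should remain elevated even if past their peak.

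With inactive mast cell mediators, the qPCR should therefore read well above onefold. Rough estimates are tens to a hundredfold or more for CXCL8, and several-fold to a few tens for IL6, depending on dilution and baseline expression. This would reproduce across preparations with clean no-RT controls and falsely suggest an effect of degranulation. The necessary comparator is cell-free PMA/ionomycin medium, incubated, spun and diluted identically, against which the supernatant should give about onefold. Because that background could saturate the response, a better design triggers the cells by IgE cross-linking, with trigger-only and unstimulated-supernatant controls.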